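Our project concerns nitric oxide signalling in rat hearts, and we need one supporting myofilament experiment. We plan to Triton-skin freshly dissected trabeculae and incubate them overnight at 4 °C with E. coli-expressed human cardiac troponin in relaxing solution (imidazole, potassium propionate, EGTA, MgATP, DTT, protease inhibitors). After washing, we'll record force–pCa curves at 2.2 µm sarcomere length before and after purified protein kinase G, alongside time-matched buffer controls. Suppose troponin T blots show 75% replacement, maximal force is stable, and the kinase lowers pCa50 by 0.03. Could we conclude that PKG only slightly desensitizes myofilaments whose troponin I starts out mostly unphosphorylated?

We can set several worries aside. Time-matched controls account for drift, stable maximal force argues against deterioration, and fixed sarcomere length removes length-dependent changes in sensitivity. Since E. coli supplies unphosphorylated troponin, 75% replacement seems to leave at most a quarter of the troponin I phosphorylated, provided the complex exchanges as a unit.

But that describes the protein when we added it, and our claim concerns its state the next morning. In between, it spends many hours with cardiac tissue and MgATP. Triton removes membranes and much of the cytosol, yet some kinases, including anchored PKA, can remain with the myofilaments. Our solution contains no kinase inhibitor. EGTA suppresses calcium-dependent kinases but does not stop PKA, and cold slows catalysis without abolishing it. Residual phosphatases may oppose the reaction, but we do not know which activity wins overnight.

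The incoming troponin I could therefore become phosphorylated at serines 23 and 24, the main sites through which PKG lowers calcium sensitivity. PKG would then have little left to do, and we would see a shift of 0.03 even if its effect on unphosphorylated filaments were several times larger. The troponin T blot would look identical, maximal force would be stable, and the buffer controls would share the same altered baseline. None of our measurements separates this from a truly weak effect.

So we could not yet draw that conclusion, because there is a real risk that phosphorylation during exchange has masked the response. We should run troponin I Phos-tag blots on matched trabeculae quenched after exchange and washing, and again after PKG. If the protein starts mostly unphosphorylated and PKG phosphorylates it substantially, the small shift supports our reading.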